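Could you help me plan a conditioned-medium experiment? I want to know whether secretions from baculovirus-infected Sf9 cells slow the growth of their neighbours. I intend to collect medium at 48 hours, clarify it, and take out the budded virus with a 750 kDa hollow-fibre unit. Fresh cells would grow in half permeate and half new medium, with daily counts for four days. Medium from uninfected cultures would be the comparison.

First establish whether that permeate infects Sf9 cells, because residual baculovirus could spread and arrest growth by itself. Fibres of this rating can let through some 5% of oyster herpesvirus genomes, enough to kill injected oysters. Your virus may pass more or less readily, and whether wide pores or a leak would be to blame, the test is the same.

1. Process about 10 ml of your strongest conditioned medium, undiluted. I would try 750 kDa followed by 500 kDa, which renders the oyster material nonlethal.

2. Adjust the fractions to the input volume, measure baculovirus DNA in feed, retentate and permeate by qPCR, and calculate genomes per well.

3. Expose fresh cells to permeate at your planned dose, with feed and clean medium as controls. Look for plaques and for rising viral DNA, including after a further passage.

4. Filter the uninfected medium identically, since membranes may also remove secreted proteins.

If the permeate infects, revise the filtration and repeat. Start the growth curves when the feed infects and the permeate does not.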